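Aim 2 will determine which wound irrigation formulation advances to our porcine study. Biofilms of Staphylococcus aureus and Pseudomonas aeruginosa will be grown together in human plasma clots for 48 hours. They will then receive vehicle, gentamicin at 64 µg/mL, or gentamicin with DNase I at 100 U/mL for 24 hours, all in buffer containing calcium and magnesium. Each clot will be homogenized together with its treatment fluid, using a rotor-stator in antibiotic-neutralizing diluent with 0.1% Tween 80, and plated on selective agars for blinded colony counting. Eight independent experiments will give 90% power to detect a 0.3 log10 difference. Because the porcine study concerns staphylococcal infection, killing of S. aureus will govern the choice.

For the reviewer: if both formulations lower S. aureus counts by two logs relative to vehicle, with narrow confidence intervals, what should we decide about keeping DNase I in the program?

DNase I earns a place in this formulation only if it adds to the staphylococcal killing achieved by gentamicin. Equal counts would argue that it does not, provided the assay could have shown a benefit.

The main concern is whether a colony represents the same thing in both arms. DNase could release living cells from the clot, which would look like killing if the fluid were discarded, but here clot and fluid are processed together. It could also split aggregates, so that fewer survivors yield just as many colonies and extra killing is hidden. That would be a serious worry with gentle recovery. It remains one with a rotor-stator unless the suspension is shown to be evenly dispersed, and the applicants never look. S. aureus grows in tight clusters that extracellular DNA can help bind. Tween does not digest DNA, and a smooth homogenate can still contain microscopic clumps. Only one arm receives an agent that attacks this glue, so identical processing need not give equal numbers of cells per colony. Merely halving that number would conceal the twofold benefit the study is designed to find, however narrow the intervals.

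With the three proposed arms, an enzyme that adds nothing could look just like one that both disperses cells and helps kill them. I would keep DNase I under consideration, without crediting it with any extra killing, and request two additions before the porcine formulation is chosen. DNase alone should be compared with vehicle to see whether it raises counts, and the homogenates should be imaged to compare aggregation across arms. Dropping the enzyme would be justified if the formulations still tie when their particle sizes match.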